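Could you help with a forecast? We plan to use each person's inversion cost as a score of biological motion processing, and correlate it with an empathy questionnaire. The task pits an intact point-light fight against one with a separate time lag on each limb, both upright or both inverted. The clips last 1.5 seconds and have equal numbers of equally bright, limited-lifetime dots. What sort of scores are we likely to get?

Most reviewers would first ask whether dot count or brightness gives the answer away, but you have matched both.

I would think about what your score subtracts out. It registers inversion only insofar as inversion makes two displays more alike. Any quality that they have in common can fade from both without moving the threshold, however important it is to perception.

Lagging a limb as a unit preserves its internal movement. Your foil therefore probably looks human too, and suffers from inversion much as the target does. For these displays, expect inverted-to-upright ratios scattered around one. Much of that scatter could be measurement noise, and a flat correlation would tempt you to say that empathy is unrelated to biological motion processing.

Although moving whole limbs sounds like the more configural test, the cost appears when you disturb timing among the joints of a limb. Remove the head and pick three limbs at random, in targets as well as foils. Take the foil from an independent segment of duration S, and generate three lags between −kS/2 and +kS/2. Use these same lags in all three limbs, reassigning them randomly to the three joints each time. Vary k in separate upright and inverted staircases, and score the ratio of the 75 percent thresholds, which should now centre near two.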